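Does a missing signal mean that the specimen has moved?

Slices of porous aerogel implant survive cutting but fall off common adhesive slides during staining, possibly because they touch the coating at few points. The gap looks as though the body absorbed the implant.

Cultured gut glands can leave their dish in magnesium-free buffer, probably because their anchoring proteins need magnesium. Losses during washing then read as less hormone. Both cases turn a failed attachment into an apparent biological finding.

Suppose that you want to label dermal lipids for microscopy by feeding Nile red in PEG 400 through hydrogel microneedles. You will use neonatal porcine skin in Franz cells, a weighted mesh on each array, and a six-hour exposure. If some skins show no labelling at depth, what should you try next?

Here too, something merely pressed into place must withstand a new liquid, and may let go unseen. The array corresponds to the slice or gland, and the dye solution to the bath. Lifted needles get no skin water and never swell, so you could reject a perfectly good dye. Changing coatings or buffers has no counterpart here, because a loose weight needs replacing with a fixed restraint.

1. Fit a 0.5 mm spacer around the array site, leaving room for swelling.
2. Press the array in for 30 seconds.
3. Cover it with a rigid open grid and clamp the whole cell.
4. Add about 1 mL of dye solution.
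5. On dismantling, accept only skins with swollen, embedded needles.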